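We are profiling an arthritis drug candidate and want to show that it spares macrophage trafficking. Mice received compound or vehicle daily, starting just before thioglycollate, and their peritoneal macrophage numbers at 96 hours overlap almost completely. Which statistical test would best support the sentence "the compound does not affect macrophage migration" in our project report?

No test on those numbers can support that sentence. Think of a waiting room: if half as many people arrive and each stays twice as long, it looks just as full. A compound that slows macrophages could do likewise. How often this happens is unknown, but you can check your compound by provoking a rapid exit and measuring motility separately.

**Provoke exit.** Repeat your dosing with 1 mL of 4% thioglycollate given intraperitoneally. At 96 hours, randomly split each dosing group between intraperitoneal lipopolysaccharide (LPS), at 1.25 µg in 250 µL, and PBS. Wash out the cavity after four hours and determine total live F4/80-positive macrophages, leaving out eosinophils.

Try the LPS lot in control mice first, because the comparison means nothing unless their counts clearly drop.

**Estimate the effect.** Within each dosing group, retention is the geometric mean after LPS divided by that after PBS. Let Q be compound retention divided by vehicle retention. Obtain its confidence interval by exponentiating the interaction interval from a drug-by-challenge model of natural-log counts. Values above 1 point to hindered exit. A significant drop in just one group does not establish a difference. With pilot log-scale standard deviation s, roughly 32s²/(ln Q)² animals per arm provide 80% power.

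**Measure motility even if exit looks fine.** Take cells that never encountered LPS from about six mice per group. Load 100,000 per 5 µm transwell in serum-free medium containing 0.5% BSA, over either plain medium or 10 ng/mL MCP-1. Maintain drug exposure so that it does not wash out. Score the underside after 18 hours. Analyze each condition on its own, since fold-over-baseline values can erase general slowing.

**Choose your sentence.** Write "unaffected under these conditions" only if both assays' intervals fit predefined equivalence limits. Write "altered" if Q's interval excludes 1 and the transwell concurs. Otherwise, the finding is inconclusive or assay-specific. Investigate disagreement with viability and cytokine measurements, as an anti-inflammatory drug may simply blunt the LPS response.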